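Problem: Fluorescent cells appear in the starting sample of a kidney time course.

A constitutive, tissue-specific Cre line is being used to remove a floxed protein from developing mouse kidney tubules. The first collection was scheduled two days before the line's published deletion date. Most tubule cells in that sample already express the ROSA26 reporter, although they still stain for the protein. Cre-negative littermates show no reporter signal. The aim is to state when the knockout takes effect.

Likely cause: Recombination precedes the published date, and the protein has not yet decayed. A reported date is an upper bound set by the stages examined and the sensitivity of the assay. Counting back two days from it does not guarantee a negative baseline.

The testis driver AMH-Cre can behave this way. It is generally credited with acting at embryonic day (E) 14–15, but essentially all Sertoli cells can be reporter-positive at E12.5 and lose the target protein around a day later. Its onset can be documented only by looking before E12.5.

Remedy:

1. Collect progressively younger embryos until you find an unlabeled stage. This matters most, because no number of later samples can locate the start.
2. Collect daily after the first labeled stage until the protein disappears, and add one stage for confirmation.
3. Process embryos with Cre, the reporter and wild-type target alleles in parallel. They reveal labeling without the effects of deletion.
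4. Identify tubule cells by position and by a marker that does not depend on the target. Leave out regions where the driver is inactive.
5. Calculate two values per embryo: labeled tubule cells divided by all tubule cells, and labeled cells lacking protein divided by all labeled cells. Use neighboring cells that express the protein as a staining control.
6. Sort labeled fetal cells and test target excision by PCR. The reporter is a separate locus, and late samples can lose the deleted allele if recombined cells die.
7. Report one interval for recombination and another for protein loss. If the youngest sample is fully labeled, state that recombination occurred by that age.

Caution: The testis timings have thin support, and laboratories do not all agree. Do not transfer the one-day lag to kidney. Measure it with your own allele, reporter and background.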